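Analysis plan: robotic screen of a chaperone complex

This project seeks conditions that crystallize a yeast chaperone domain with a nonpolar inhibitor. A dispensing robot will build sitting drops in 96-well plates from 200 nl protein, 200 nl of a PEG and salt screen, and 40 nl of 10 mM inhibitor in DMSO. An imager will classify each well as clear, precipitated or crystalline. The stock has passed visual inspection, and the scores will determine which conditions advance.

Precipitate in an image can be inhibitor as well as protein, because DMSO stops being an effective solvent once dispersed in an aqueous drop. Taking scores at face value could therefore discard useful conditions.

We will screen a second stock alongside DMSO, prepared by dissolving solid inhibitor to 10 mM in 25% Cremophor EL, 24.5% ethanol and 40% PEG 400 (v/v) containing 5 mM Tris-HCl pH 8.0. After checking that the robot dispenses this viscous liquid accurately, we will add 40 nl per 400 nl drop, equivalent to 0.2 µl per 2 µl. Both arms will start near 0.9 mM inhibitor.

Each arm will include protein-free wells to reveal insoluble inhibitor and inhibitor-free wells to reveal poor protein tolerance. These matter because experience with the mixture is very limited.

Where inhibitor precipitates heavily from DMSO, we will pursue the alternative vehicle before rejecting the condition or reducing the dose, which could lower occupancy. Hits will count as complexes only after omit-map confirmation. DMSO will be retained wherever it produces them.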